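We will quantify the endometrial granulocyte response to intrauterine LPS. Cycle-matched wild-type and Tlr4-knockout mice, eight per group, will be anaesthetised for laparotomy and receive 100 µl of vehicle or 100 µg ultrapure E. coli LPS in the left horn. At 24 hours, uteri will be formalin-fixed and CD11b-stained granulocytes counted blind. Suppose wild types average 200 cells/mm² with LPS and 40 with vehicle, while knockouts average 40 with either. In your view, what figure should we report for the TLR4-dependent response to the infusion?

The relevant comparison is the LPS effect in wild types minus the LPS effect in knockouts. This assumes that everything else about the procedure cancels.

Laparotomy, puncture and distension with 100 µl can all recruit granulocytes, and injured tissue can release molecules that signal through TLR4. The surgical background might therefore differ between genotypes. However, each genotype has its own vehicle group, and both average 40 cells/mm², so there is no sign of such a difference. Cycle matching addresses the other major source of background variation. The knockouts also remain at 40 with LPS, arguing against appreciable recruitment by TLR4-independent contaminants.

Measurement errors need separate attention because inflammation occurs in only one group. Oedema could expand the responding endometrium and dilute its cell density, an error that would not cancel. Swelling of 20%, for illustration, would mean that 200 cells/mm² corresponded to 240 on the original area. That would make the result somewhat conservative as a measure of total recruitment, while leaving it valid as a tissue density. Fixation shrinkage should be broadly shared.

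CD11b also labels monocytes and macrophages, which LPS can recruit. Counting every positive cell would therefore overstate the granulocyte response. The stated counts are of granulocytes, however, and these can be distinguished by nuclear shape. Neutrophils should also dominate the influx at 24 hours, so occasional misclassification is unlikely to alter the figure much.

The figure to report is (200 − 40) − (40 − 40), or 160 granulocytes/mm² of TLR4-dependent increase at 24 hours, with the confidence interval for the genotype-by-treatment interaction. This corresponds to fivefold the vehicle density in wild types and no change in knockouts, so all the detectable LPS-induced increase depends on TLR4.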